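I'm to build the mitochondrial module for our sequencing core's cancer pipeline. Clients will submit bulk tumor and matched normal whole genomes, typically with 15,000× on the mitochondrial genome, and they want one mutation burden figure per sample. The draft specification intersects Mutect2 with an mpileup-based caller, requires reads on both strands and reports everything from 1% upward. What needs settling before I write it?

The default cutoff matters most, since clients will quote whatever number I print. Having 150 reads behind a call feels safe, yet a 1% floor can let surplus T>G calls through these very filters, possibly overstating the burden. I'll count variants above 5% in the tumor and below 1% in the normal. A project can go lower if its strand-specific spectrum at 1–5% matches the one above 5%, control region plotted separately, with key calls confirmed in another library. My default drops real low-level mutations too, so I'll print the threshold beside every figure.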